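A worm geneticist would naturally assume that more activated kinase means more signalling. But I read that worms lacking rskn-1 show extra activated MPK-1 in one gonad region while behaving genetically as though signalling were reduced. Possibly the missing protein both restrains the kinase and relays its message.

Likewise, in ageing mutant flies that fly badly, nerves on the flight muscles often hold their length or grow while losing synaptic proteins. The membrane stain shows branches regardless of their synapses. In both cases, a reassuring picture survives the failure of something more demanding.

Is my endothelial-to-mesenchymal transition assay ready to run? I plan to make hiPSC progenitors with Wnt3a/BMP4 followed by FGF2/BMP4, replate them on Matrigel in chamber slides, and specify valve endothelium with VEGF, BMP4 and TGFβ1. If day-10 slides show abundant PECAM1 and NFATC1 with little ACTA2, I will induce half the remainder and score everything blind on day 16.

Not yet. My day-10 picture corresponds to the kinase or membrane stain, and the harder requirement is six more days of endothelial identity. Cells made this way can pass the first and fail the second, probably because BMP4 and TGFβ1 themselves push them toward mesenchyme. With drifting controls, I would underestimate induction.

Some labs' cultures last several passages, so I must check mine. I'll specify with only 100 ng/mL VEGF in E6 from day 4, and continue the full dose in controls. Before the real run, I'll compare day-10 cells with both day-16 groups, and proceed only if uninduced cells keep PECAM1 and nuclear NFATC1 without a marked rise in COL1A1 or POSTN.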